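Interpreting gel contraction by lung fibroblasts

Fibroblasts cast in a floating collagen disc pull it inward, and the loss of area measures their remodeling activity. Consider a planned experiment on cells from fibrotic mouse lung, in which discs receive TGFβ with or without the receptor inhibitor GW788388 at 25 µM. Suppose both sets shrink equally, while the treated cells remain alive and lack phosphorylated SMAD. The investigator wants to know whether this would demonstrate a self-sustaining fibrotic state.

Such readings can arise when cells contract without the receptor, but also when an inhibitor is used above the range in which it suppresses contraction. In clusters of TGFβ-preactivated human dermal fibroblasts in collagen, both GW788388 and LY2109761 lose suppression above about 10 µM. LY2109761, effective at 2 µM, actually induces remodeling through MEK–ERK at 20 µM, in viable cells with silent SMAD. Whether GW788388 also stimulates, and whether mouse lung cells rebound, must be checked directly.

Dilute the inhibitor threefold from 20 µM to below 1 µM, keeping the original dose for comparison. Prepare discs with and without TGFβ at every concentration, with DMSO matched at no more than 0.2%. Add inhibitor 90 minutes before TGFβ and measure area at 72 hours.

Examine each concentration separately. Suppression that vanishes as the dose rises is a rebound, and shrinkage beyond vehicle with inhibitor alone is drug stimulation. If nothing suppresses, confirm SMAD blockade and broaden the range. Otherwise, judge receptor dependence at a suppressing dose, by comparison with vehicle.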